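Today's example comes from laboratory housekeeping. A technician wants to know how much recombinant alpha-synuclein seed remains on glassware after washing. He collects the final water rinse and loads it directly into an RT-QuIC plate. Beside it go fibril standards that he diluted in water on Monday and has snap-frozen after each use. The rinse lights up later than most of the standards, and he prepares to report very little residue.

Ordinarily you would convert that lag using the standards, but his may now be running fast. A single liquid nitrogen freeze and room temperature thaw can markedly shorten the lags of fibrils diluted in water. Further cycles shorten them more, and the weakest standards move furthest. His rinse would then look cleaner than it is.

Have him dilute a single-use concentrated aliquot afresh and run it beside the old series, a new rinse and unseeded wells, all in replicate. He should fit lag = a − b × log10(concentration) and read the rinse from the fresh line.

How much could this matter? Apparent over true concentration equals 10^(−Δt/b), where Δt is the sample's delay relative to equally concentrated standards. If that delay equals b, he reports a tenth of the residue. Since the slope can change too, one correction will not rescue the old curve.

The evidence comes from one laboratory, so he needs his own comparison. Remember also that diluent matters. Seeds in cerebrospinal fluid show no obvious freezing shift, although that fluid can itself hasten or inhibit seeding.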